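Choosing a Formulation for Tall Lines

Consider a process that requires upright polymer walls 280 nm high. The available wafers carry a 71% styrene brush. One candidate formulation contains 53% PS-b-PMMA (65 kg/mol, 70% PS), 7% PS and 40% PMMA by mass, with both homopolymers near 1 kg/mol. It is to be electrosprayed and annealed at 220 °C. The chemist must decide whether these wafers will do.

Conventional practice would demand a 55–60% styrene brush, but that range describes neat lamellae. Abundant short homopolymer can reverse the preferred orientation, probably by seeking the substrate. At 44% total PS, this blend should form lamellae, and standing them up lets both homopolymers reach the brush. Expect mostly vertical walls through the film, whereas a similarly loaded cylindrical blend would lie flat.

Try the existing wafers first. Because the supporting evidence is narrow, confirm evenly spaced in-plane GISAXS orders without a ring, and examine a cleaved edge.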